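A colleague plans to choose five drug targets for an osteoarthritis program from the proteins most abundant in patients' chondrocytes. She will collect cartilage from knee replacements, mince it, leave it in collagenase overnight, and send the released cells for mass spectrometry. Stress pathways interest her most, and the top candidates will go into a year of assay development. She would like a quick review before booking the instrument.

The cells will spend the night alive in collagenase, where they change their expression. Compared with cells fixed beforehand, they differ in hundreds of proteins, mostly upward, and carry roughly a hundredfold more of the stress protein HMOX1. Most proteins show no clear shift, but her shortlist could commit a year to a response to isolation.

She needs no living cells, so she should fix before digesting. For 1.5 g of fragments, that means 0.1% paraformaldehyde for 2 hours at 4°C, followed by a PBS wash. She can then use 0.1% pronase for 1 hour and 0.1% type I collagenase overnight with agitation, both at 37°C in high-glucose DMEM with 10% fetal bovine serum. The cells still come free and, washed and lysed in 5% SDS buffer, yield about 7,000 proteins.

That profile only approximates the joint, and whether fixed cells lose protein during digestion is untested. My recommendation is to rank candidates from the fixed cartilage and fund assays only for those confirmed in undigested tissue.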